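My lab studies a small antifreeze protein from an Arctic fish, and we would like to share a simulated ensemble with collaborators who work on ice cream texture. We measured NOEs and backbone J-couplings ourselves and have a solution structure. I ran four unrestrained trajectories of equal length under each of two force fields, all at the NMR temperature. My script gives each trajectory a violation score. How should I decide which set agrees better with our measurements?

Judge each set of four as a whole. Your NMR tube contained many conformations at once, and a contact made in only some of them can still give a strong NOE. Your script penalizes every trajectory that lacks that contact, even when the set reproduces it.

First, use matching analysis windows and obtain each run's effective distance, r = [mean(d^−p)]^(−1/p), from its frame distances d. Combine the four through R = [mean(r^−p)]^(−1/p). Set p to 3 if the window does not much exceed the tumbling time, or to 6 if it is far longer. Tumbling slows in cold water, so estimate it at your actual temperature, and calculate both if it is borderline.

Second, take max(0, R − upper bound) for each restraint, allowing for pseudoatoms exactly once. The sum divided by the full restraint count is that force field's score. Use your existing output to notice runs that drift or unfold.

Third, take the largest violations back to your spectra. When they gather on one residue, check for a wrong or overly specific assignment, since that alone could decide a close contest. Change only what the spectra justify, rescore both sets, and keep the uncorrected results in the report.

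Fourth, compare calculated and measured J-couplings. For every run, also compare backbone and native hydrogen bonds, polar and nonpolar exposed area, radius of gyration, secondary structure and size-normalized RMSD with your structure. Remember that the structure may favor the force field that refined it, and that these measures may disagree.

Fifth, redo the comparison with each trajectory withheld in turn. If the preference flips, tell your collaborators that the data do not settle it and send both ensembles.

If it holds, say how much better that ensemble fits this protein's restraints. Calling its force field better in general would take dozens of proteins, several metrics and a mixed-effects model, because your repeats cannot show how the outcome varies among proteins.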